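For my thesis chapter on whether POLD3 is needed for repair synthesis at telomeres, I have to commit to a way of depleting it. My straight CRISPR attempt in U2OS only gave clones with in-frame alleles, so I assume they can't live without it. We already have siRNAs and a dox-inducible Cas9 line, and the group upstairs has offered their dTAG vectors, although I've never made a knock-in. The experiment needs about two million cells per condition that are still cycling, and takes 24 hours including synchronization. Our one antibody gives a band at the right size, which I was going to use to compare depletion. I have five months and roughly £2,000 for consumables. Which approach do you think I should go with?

I'd go with siRNA plus an siRNA-resistant rescue. It works for POLD3 in U2OS, scales easily and fits your time and budget. Your in-frame clones do suggest POLD3 is essential, so partial, temporary depletion should help keep cells cycling.

1. Spend the first month testing two or three siRNAs separately at 10 to 20 nM. Check protein and EdU/DNA profiles at 48 and 72 hours, and choose the earliest window with good depletion.
2. Validate the antibody in that pilot, since size alone doesn't establish identity. The band should fall with independent siRNAs, backed by qPCR. Blot POLD1 too, as it can drop with POLD3.
3. Meanwhile, make stable pools carrying resistant POLD3 or empty vector.
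4. Run three replicates in months three and four, leaving one month spare. Allow two 10 cm dishes per condition, and confirm that they synchronize comparably, because fewer cells reaching G2 or mitosis would mimic a repair defect.

dTAG is better if knockdown stops the cells cycling, as you can degrade POLD3 within hours after synchronizing. However, tagging every allele in U2OS could take three or four months. Accept the vectors now, and your quicker fallback is to express resistant, dTAG-fused POLD3 and silence the endogenous copy.

I'd reserve inducible Cas9 for confirmation, since it gives a mixture of arrested nulls and in-frame survivors.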